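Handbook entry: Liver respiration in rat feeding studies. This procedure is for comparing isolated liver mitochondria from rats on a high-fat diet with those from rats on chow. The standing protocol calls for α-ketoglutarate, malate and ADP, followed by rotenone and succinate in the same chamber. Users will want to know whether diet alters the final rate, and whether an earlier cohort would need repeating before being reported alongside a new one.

1. Start new succinate runs with glutamate and malate. In mouse brain mitochondria, an α-ketoglutarate start costs some 40% or more of the succinate rate despite rotenone, and can mask a group difference. Rat liver may behave similarly, and the swap costs little.

2. Before repeating a cohort, split preparations from each diet three ways: glutamate/malate, α-ketoglutarate/malate and no prior substrate. This shows whether the starting mixture matters in liver.

3. Give every run ADP, rotenone and succinate. At the plateau, add glutamate to the second and third runs to see whether it changes their rates.

4. Compare absolute rates and the gap between diets. Respiratory control ratios can stay steady while both underlying rates fall.

5. If the standing protocol matches glutamate/malate on rates and gap, and added glutamate does nothing, keep the earlier results.

6. If it fails any of those tests, label the earlier values with their substrates. A fixed multiplier cannot restore a masked difference, so repeat the comparison with glutamate before calling the diets alike.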